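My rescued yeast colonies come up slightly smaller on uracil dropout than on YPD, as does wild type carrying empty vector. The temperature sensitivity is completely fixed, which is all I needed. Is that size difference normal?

Yes, that's normal. Yeast generally grow more slowly on synthetic dropout than on rich YPD, and cells that lose a URA3 plasmid soon stop dividing without uracil, whereas on YPD they keep contributing to the colony. Your wild type with empty vector does the same thing, so the difference isn't a sign of incomplete rescue.

Give the dropout plates an extra day if you want bigger colonies, keep the strain under selection, and carry on.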